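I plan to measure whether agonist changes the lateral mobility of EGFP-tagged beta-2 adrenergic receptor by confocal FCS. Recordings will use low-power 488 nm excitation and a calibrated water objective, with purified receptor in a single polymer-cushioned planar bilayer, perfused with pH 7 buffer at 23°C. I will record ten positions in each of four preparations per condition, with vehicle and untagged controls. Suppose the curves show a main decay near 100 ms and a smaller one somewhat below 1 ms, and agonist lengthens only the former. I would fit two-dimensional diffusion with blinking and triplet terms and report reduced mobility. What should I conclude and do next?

With a beam waist near 0.2 µm, a 100 ms decay implies a diffusion coefficient of about 0.1 µm²/s. That is slow, but believable for a receptor dragging on a polymer cushion. The submillisecond component fits EGFP protonation and light-driven flicker at pH 7. Free EGFP could contribute there, though perfusion should remove it, and either way the two decays are too far apart to trade off much in the fit.

Defocus would widen the spot and lengthen the decay, but it should scatter across positions and preparations without following agonist. Fluorescence from the ligand should appear in my untagged controls, and would mainly change the amplitude.

I am less comfortable about how long each EGFP must survive. It has only so many photons to give, and here it sits in the beam about a thousand times longer than it would in solution. Even low power might bleach it before it leaves, so my slow decay could partly measure survival. Fresh receptors diffusing in could keep the trace steady and the fit convincing. Equal bleaching in both conditions would tend to shrink a real slowing, whereas a change in photostability caused by the agonist solution could mimic one. The first seems likelier, but neither vehicle nor unchanged blinking settles it. Diffusion time should be independent of illumination, while a decay cut short by bleaching should lengthen as I dim the laser.

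For now I will conclude that agonist lengthens the apparent residence time. Next I will record both conditions at the present power, half and a quarter, using fresh positions and longer acquisitions as the signal falls. If the slow times hold steady, I will report reduced mobility, with preparations as the replicates. If they lengthen, I will extrapolate the decay rates to zero power and make that claim only if the agonist difference survives.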